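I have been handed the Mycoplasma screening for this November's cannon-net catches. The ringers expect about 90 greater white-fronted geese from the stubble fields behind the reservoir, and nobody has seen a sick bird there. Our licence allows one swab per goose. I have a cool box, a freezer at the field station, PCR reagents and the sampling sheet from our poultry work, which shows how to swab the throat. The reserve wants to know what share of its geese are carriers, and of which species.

A quick survey run from the poultry sheet would probably call carriage rare even if most of the flock carried it. Familiar chicken mycoplasmas live in the airways, but goose mycoplasmas favour the cloaca and reproductive tract, in healthy wild birds as well as farmed or sick ones. Throat swabs could miss something like nine carriers in ten, and broad primers cannot amplify DNA that I never collected. My one swab goes to the cloaca.

1. I will ease a sterile synthetic swab 1–2 cm into the vent and rotate it against the wall, so that it collects lining as well as faeces.
2. It goes into PCR-compatible medium, stays cool and is frozen that day at −20 °C or below. This handling is customary rather than optimised.
3. I will screen extracts by genus-specific 16S rRNA PCR, with an internal amplification control to reveal faecal inhibition.
4. Positives get specific PCRs, first for M. anserisalpingitidis, the likeliest species, and then for M. anseris, M. anatis and M. cloacale.
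5. Where none matches, I will sequence the 16S product, since geese can carry unnamed mycoplasmas.
6. I will confirm a few M. anserisalpingitidis results by sequencing part of rpoB.
7. I will report positives divided by birds tested for each host species and swab site, noting that DNA alone establishes neither disease nor transmission.

The evidence for this choice is thin and comes mostly from dead birds in one region, so I trust the direction of the difference more than its size. If I can get permission to use fresh carcasses from local hunters, I will swab both sites and compare the number positive only in the cloaca with the number positive only in the throat.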